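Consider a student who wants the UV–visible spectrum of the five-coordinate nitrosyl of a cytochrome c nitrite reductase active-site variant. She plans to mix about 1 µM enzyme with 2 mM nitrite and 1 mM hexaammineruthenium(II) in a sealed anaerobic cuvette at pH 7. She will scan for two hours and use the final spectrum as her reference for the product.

An absorption spectrum sums all the forms of the enzyme present, so it represents the product only when conversion is complete. The five-coordinate nitrosyl forms slowly, with a half-time of roughly 30 minutes even when weak reductant is plentiful. Trouble arises when reductant is scarce and the sample is taken early, as in an EPR tube frozen after half an hour with two equivalents of dye. For at least one variant under those conditions, adding 30 equivalents of the NO donor DEANO and waiting another hour doubles or triples the signal.

The student, however, has about a thousand equivalents of hexaammineruthenium(II). With such an excess, dilute variant enzyme converts fully within two hours without any donor. Oxidized ruthenium would overlap the enzyme's signal in EPR, but she is measuring absorbance.

She should therefore proceed as planned, subtracting the reagent background, following the rise at 375–380 nm, and taking the two-hour spectrum as her reference.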